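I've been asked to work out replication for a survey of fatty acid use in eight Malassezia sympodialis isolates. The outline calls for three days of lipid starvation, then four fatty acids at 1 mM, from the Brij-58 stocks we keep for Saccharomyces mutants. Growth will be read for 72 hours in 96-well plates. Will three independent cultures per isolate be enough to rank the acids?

Before counting cultures, I notice that every one would get its lipid through a vehicle proven in another genus. Replication averages out chance, but an unsuitable vehicle fails the same way each time, and the agreement makes the false negative more convincing.

I have reason to distrust this one. Starved M. furfur and M. pachydermatis don't grow on oleic or palmitic acid in Brij-58, yet grow well on both in Tergitol NP-40. Since the cause is unknown, I can only suspect the same of M. sympodialis. If it holds, I'd be ranking baseline noise in triplicate.

So a pilot comes first. I'll give each starved isolate 1% Brij-58 or 1% Tergitol NP-40, each with and without 1 mM palmitic acid, against matching cell-free blanks. The Tergitol stock will be 10 mM acid in 10% detergent, warmed and filtered. Cells returned to Dixon medium will show whether they survive starvation. If Tergitol gives growth with the acid and none alone, I'll make all four stocks in it, and use the scatter between independent cultures in that medium to set the replicate number.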